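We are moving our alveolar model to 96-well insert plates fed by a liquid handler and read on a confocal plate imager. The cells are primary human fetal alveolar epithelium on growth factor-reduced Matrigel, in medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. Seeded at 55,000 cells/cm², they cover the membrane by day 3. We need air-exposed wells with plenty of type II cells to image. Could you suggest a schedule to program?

Program apical medium removal for day 14. The sheet you see on day 3 is mostly type I-like. Type II cells accumulate on it afterward and do so better under liquid, so draining at confluence would leave fewer to image.

1. Refill both chambers every two to three days through the first two weeks.
2. On day 14, aspirate the apical chamber and continue feeding the same medium from below.
3. Image on days 21–28, once air has matured the junctions and surfactant production.

These timings rest on limited evidence, so calibrate them for your plates and each cell lot. Fix submerged wells on days 3, 7, 14, and 21, and collect z-stacks that include cells sitting above the sheet. Calculate 100 × HTII-280+ cells / total nuclei, along with positive cells per area, and move the aspiration to where both level off. Expect roughly a tenth of the cells to be positive, with a decline if submersion runs to three weeks. Avoid classifying by SP-B or pro-SP-C, which label nearly all these immature cells.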